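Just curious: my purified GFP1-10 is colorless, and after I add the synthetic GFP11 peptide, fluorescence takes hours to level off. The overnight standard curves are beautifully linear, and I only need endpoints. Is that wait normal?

Yes, that's normal. GFP1-10 is colorless because efficient chromophore formation needs the eleventh strand, which completes the barrel and supplies a catalytic glutamate. Once the peptide binds, the chromophore still has to mature, including a slow reaction with oxygen. Binding can be slow too, particularly at low concentrations, so a plateau after several hours is expected.

With linear standard curves and only endpoints to measure, I'd keep your overnight incubation. Just give samples and standards the same buffer, time and temperature, and keep the plate sealed and dark, since evaporation from edge wells is an easy way to spoil an overnight reading.

If you ever want same-day results, you can read before the plateau. Start all the wells together and check that the standards are linear at that time, accepting some loss of sensitivity at the low end.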